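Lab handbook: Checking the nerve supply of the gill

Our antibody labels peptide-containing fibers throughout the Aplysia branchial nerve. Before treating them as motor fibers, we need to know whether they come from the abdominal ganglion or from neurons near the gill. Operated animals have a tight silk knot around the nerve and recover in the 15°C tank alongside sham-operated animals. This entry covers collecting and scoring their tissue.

These axons already contain peptide, which can linger for days after disconnection.

1. Wait 72 hours before fixing, because earlier staining may be unchanged or erratic.
2. Fix some animals later if possible, because that interval rests on limited esophageal nerve evidence.
3. Compare both segments with sham nerves, because contrast across the knot cannot separate loss from gain.
4. Score fading, because the buildup expected from transport may never appear. Gill-side fading indicates mostly central cell bodies, while ganglion-side fading indicates mostly peripheral ones. Unchanged staining settles nothing.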